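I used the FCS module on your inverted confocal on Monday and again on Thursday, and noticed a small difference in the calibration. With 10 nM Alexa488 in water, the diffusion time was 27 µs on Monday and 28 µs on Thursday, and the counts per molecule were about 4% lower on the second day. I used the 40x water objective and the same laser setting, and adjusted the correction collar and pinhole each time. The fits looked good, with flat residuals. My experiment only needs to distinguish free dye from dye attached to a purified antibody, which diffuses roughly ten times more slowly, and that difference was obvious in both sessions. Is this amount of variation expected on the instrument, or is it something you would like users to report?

That amount of variation is expected, and there is no need to report it. A shift from 27 to 28 µs is under 4%, and a room just one or two degrees cooler would account for it through the viscosity of water. Small differences in collar setting, coverslip thickness or laser output can easily change the counts per molecule by 4% too. With flat residuals and a tenfold difference to resolve, both sessions are fine to use.

Carry on as you are, letting the laser warm up and measuring free Alexa488 at the start of each session. If you fit mixtures with two components, fix the fast diffusion time to that day's value in the same buffer, which makes the fitted fractions more stable.

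It would be worth reporting a rise in diffusion time or a drop in counts per molecule of around 20% that persists with fresh dye and realignment, or a steady drift over several sessions.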